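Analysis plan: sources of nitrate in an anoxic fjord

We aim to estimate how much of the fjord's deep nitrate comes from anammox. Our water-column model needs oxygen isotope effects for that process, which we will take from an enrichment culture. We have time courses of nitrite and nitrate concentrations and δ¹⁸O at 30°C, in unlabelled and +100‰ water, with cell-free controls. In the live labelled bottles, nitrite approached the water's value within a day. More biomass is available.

Fit every bottle separately, and plot each parameter against water δ¹⁸O before pooling anything. Our nitrite exchanges oxygen quickly with water. If the model misses part of that exchange, the label magnifies the error and the fitted isotope effects can absorb it, even while the curves fit well. True effects do not depend on the water. A joint fit to our two extremes would hide any drift and carry it into the fjord budget.

The work will proceed as follows.

1. Extend the design to unlabelled, +25, +55 and +100‰ water in triplicate, dividing each biomass batch among all four. The middle levels separate trends from scatter.

2. Build isotope mass balances in which exchange changes nitrite δ¹⁸O at the rate k(δwater + εeq − δnitrite). Fix εeq near 12‰, and set k to the cell-free rate plus a fitted biological rate.

3. Give new nitrate the value ⅔δnitrite + ⅓δwater − E. Here E = ⅔εoxidation + ⅓εwater, and εwater describes incorporation of water oxygen. Include E in the plots, because it can drift by several per mil despite being better constrained than its parts.

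4. Allow the effects either sign, and compare posteriors with priors. An estimate that barely leaves its prior remains an assumption.

5. Pool only if no parameter trends with the water. Otherwise, refit with k fixed at a series of values common to all bottles, checking each effect, since one trend may vanish while another persists.

6. Report surviving drift as model uncertainty. Run the fjord model with the near-natural estimates, then across the full range. Use the heavy labels mainly to constrain exchange, and reassess that rate for the fjord's cell densities.

Evidence for such drift is thin, its cause is unconfirmed, and unlabelled estimates may also be biased. If the anammox share changes materially across our runs, we will report it as a range.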